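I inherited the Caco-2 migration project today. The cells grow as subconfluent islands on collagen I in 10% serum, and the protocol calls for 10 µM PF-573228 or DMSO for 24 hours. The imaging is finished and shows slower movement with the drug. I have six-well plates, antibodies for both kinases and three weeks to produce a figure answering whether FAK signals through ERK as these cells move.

My first guess would be less phospho-ERK, or little change if serum buffers it. That leaves out the likeliest outcome for this setup. In Caco-2 cells, this drug can raise phospho-ERK by the first hour and roughly double it by the next day, while FAK phosphorylation and movement decrease. Other labs see decreases or no effect in other cells, so I have to check ours.

I'll lyse drug and DMSO wells together at one hour and again at 24 hours, since an endpoint alone cannot separate a prompt rise from a dip and rebound. Every lysate gets probed for pY397, total FAK, phospho-ERK and total ERK. I'll plot each phospho/total ratio divided by its matching DMSO ratio and use two-sided tests. Late ERK is likely to be noisiest, so its pilot scatter will set my replicate count.

Only pY397 will decide whether FAK was inhibited. If ERK overshoots, I'll run several doses and a FAK knockdown to see whether the effect is on target. The legend shouldn't claim lost feedback, because that remains untested.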